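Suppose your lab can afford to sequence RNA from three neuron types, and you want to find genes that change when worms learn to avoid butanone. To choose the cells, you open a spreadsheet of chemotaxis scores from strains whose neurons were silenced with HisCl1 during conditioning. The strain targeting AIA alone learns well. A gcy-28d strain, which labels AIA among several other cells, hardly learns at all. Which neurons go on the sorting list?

Many of you just crossed off AIA, because the cleaner strain seems more believable. But if other cells can stand in for AIA, that strain will learn even though AIA normally participates. And once you leave a neuron out of the sort, no amount of sequencing will recover its genes.

So before spending the money, go back to the strain that fails. Express sense and antisense HisCl1 RNA from the long ins-1 promoter. You are removing the channel from AIA while leaving the other cells sensitive to histamine. Now condition the animals with and without histamine, beside the parent strain. Does learning return on the drug? If so, AIA earns a place on your list.

Check that the knockdown stays put by aiming the same promoter at GFP and watching which cells lose fluorescence. Be cautious about ASI, which is faint and may also be affected.

Notice what you can now claim. AIA belongs to a circuit supporting this particular learning. You have not identified its partners, so your other two choices need their own evidence.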